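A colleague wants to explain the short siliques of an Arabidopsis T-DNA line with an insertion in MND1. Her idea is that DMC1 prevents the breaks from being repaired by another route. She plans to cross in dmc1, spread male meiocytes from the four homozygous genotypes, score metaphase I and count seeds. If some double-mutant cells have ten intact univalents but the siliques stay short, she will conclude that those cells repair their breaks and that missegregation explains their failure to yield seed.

The controls are right, but the scoring stops too early. Male mnd1 dmc1 meiocytes show seemingly whole univalents in a large minority of first divisions, while almost all second divisions contain fragments. She would be blaming missegregation alone in cells whose chromosomes also end up broken.

She should add anaphase II spreads for every genotype, checking that sisters have separated, and record fragments and chromatid links. Unequal numbers of whole chromosomes should not count as damage. Seed set belongs beside that of both single mutants, because random segregation reduces dmc1 fertility without any breakage.

Is this sure to settle the matter? She can rely on scoring after sister separation to expose damage that metaphase I understates. The seeds are less dependable. The double mutant seems to stay near mnd1 and below dmc1, but the evidence for that is thin, so those counts can only support the cytology.

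I would approve the plan with anaphase II added. If nearly all those cells are fragmented, she should conclude that repair is still faulty despite the gentler first division.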